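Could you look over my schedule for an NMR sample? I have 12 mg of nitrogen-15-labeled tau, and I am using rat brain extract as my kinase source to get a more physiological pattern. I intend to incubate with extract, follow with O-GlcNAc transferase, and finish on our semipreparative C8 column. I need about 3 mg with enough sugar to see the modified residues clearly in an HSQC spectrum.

Move the extract to the end. Even a few phosphates prevent useful O-GlcNAc enrichment on C8, and they help the transferase only modestly.

Start with three days of glycosylation, slice the C8 peak finely, and identify sugar-rich fractions by mass against your labeled starting tau. Desalt the lean fractions and send them through both steps again. Expect to retain roughly a third overall.

Then add extract, including 10 µM PUGNAc to protect the sugar. Overall phosphorylation should change little, although neighboring sites may drop, so compare with an unglycosylated control.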